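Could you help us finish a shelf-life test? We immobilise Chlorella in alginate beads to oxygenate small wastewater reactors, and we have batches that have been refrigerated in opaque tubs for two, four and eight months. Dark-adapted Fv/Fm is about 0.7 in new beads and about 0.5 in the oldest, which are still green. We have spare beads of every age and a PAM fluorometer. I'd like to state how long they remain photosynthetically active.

All your readings were taken in the dark-adapted state, on cells that have gone months without light. Such cells can retain a convincing Fv/Fm while sustaining no detectable electron transport, and oxygen production depends on that transport. I can't say whether this happens in your beads, so test them with rapid light curves.

First, use new beads to choose nine ascending irradiances that reach saturation. Keep the probe position and dark adaptation, at least five minutes, the same throughout.

Next, expose beads of each age to those levels for 20 seconds apiece. From steady fluorescence F and light-adapted maximum Fm′, find the yield (Fm′ − F)/Fm′. Multiply by half the irradiance E to get rETR.

Then fit responsive batches to rETR = E/(aE² + bE + c), and compare the maximum, 1/(b + 2√(ac)), with that of new beads. Confirm any absent response against filtered medium and active beads.

Claim activity only for storage times with measurable transport. Give failing batches light and fresh medium, and retest them over a week or longer, since they may be capable of recovery.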